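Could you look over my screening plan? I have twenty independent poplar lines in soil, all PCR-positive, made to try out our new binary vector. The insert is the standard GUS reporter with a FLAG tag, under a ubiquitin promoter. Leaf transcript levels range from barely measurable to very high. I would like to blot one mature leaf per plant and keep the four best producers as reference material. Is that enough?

Yes, go ahead with leaves. I would hesitate if your insert encoded a transcription factor or a similar regulator, because these can be destroyed in leaves while accumulating where their own genes normally work. That calls for sampling those organs and testing living cells with MG132. Your insert is GUS, a stable enzyme that readily accumulates in leaves, so band strength should fairly reflect production.

1. Take a healthy leaf at the same position from each line and from an untransformed poplar, and freeze it immediately.
2. Grind it cold and extract in denaturing buffer with a reducing agent. Add PVPP, since poplar is rich in phenolics.
3. Load equal total protein, and put one shared sample on every gel so you can compare membranes.
4. Probe for FLAG and look near 70 kDa for a band missing from the untransformed lane.
5. Normalize unsaturated signals to a total protein stain, and confirm your top four with a second leaf.

Provided the loading is even and other lines give clear bands, you can set blank lines aside as poor expressers.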